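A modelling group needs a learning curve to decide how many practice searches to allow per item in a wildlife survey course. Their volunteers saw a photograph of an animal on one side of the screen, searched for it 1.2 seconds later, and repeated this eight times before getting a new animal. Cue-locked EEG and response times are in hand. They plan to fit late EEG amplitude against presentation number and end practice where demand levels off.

Scalp voltage is a signed sum of overlapping sources. At presentation r, write the late voltage as

V(r) = P(r) − S(r),

where P and S are the magnitudes of a positive and a negative contribution. It follows that

V(r) − V(1) = [P(r) − P(1)] + [S(1) − S(r)].

With simple shapes, the late positive component dominates, so shrinkage lowers V. With photographs, a negative slow wave can dominate, so shrinkage raises V. A model equating voltage with demand would then conclude that practice adds demand, while one forced to decay downward would fit badly.

The slope alone cannot distinguish growing P from waning S, so identification must precede fitting. Use averaged mastoids and a 200 ms pre-cue baseline, combining target sides but never stimulus types. Average across r, examine Fz, Cz and Pz individually, and map 475–700 ms. Centroparietal positivity points to P, and sustained frontocentral negativity points to S. Location matters because rereferencing can change polarity.

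If S dominates, define V(r) as each person's signed mean at Cz in that interval. Means preserve the sum above, whereas peaks and rectified areas do not. Test repetition with a Greenhouse–Geisser-corrected ANOVA, leaving the first two presentations unpooled. A positive value of mean(V(2), …, V(8)) − V(1) indicates reduced S. The fitted curve should therefore be allowed to rise toward its plateau.

Earlier negativities also fade, and a broad window would blend their curves. Quantify the N2 at Cz over 200–250 ms and the N400 over 350–450 ms at sites chosen from the collapsed map. A late effect matching the N400's curve and topography may represent familiarity.

Finally, compare the plateau with response times and contralateral delay activity (contralateral minus ipsilateral, PO7/8 and P7/8, 300–1000 ms). Leave out the growing N2pc at 200–300 ms, and do not require a P170 change. These checks matter because the slow-wave account rests on sparse evidence and does not make S a pure measure of demand.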